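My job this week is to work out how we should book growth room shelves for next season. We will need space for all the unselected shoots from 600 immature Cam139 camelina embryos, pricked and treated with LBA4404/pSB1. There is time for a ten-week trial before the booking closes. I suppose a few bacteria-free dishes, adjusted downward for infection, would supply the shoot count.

The booking depends on shoots per embryo, and my shortcut would underbook. These embryos yield upwards of double the shoots when pricking is followed by inoculation. The cause is unsettled, but I can book without knowing it.

I will trial pricking and inoculation together in replicate unselected dishes, beside pricked-only controls. Space for transgenic plants would need a separate estimate under hygromycin. My placeholder is 1,800 shoots. At ten weeks I will multiply the inoculated yield per starting embryo by 600, divide by shoots per shelf, and book that many shelves.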